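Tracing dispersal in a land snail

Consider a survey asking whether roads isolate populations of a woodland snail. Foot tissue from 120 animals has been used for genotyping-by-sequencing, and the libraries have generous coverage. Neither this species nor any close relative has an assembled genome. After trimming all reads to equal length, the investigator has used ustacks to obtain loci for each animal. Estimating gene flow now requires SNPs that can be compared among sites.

The decisive operation is matching loci among individuals. The conventional tool, cstacks, may discard the majority of shared tags without warning, and additional sequencing can make its yield worse. Accumulated errors might make deep loci resemble repeats, although this explanation is unproven.

The remedy is to treat each animal's loci as reads and cluster them again. Label every consensus sequence with its animal and a unique locus number, then combine them all in an artificial FASTQ with uniformly high qualities. Submit this to ustacks with `-m 1`, since a single record now stands for an entire locus. For variable snails, begin with `-M 2 -N 4`. A low-diversity selfer would call for `-M 1`. Tally the different animals in each cluster and retain tags meeting a presence threshold, such as 50%.

A second major loss occurs if two alleles survive as separate reference sequences. Each attracts its own reads, making a heterozygote appear homozygous at two loci. Therefore, search the retained tags against themselves with blastn and reduce each group with at least 98% identity to one representative. Only then map individual trimmed reads with Bowtie 2 and call variants with GATK, accepting genotypes supported by roughly eight reads or more. Where the reference consists of concatenated read pairs, exclude SNPs flanking the join because indels produce false calls there.

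Experience with this procedure is confined to a few plants and older software, so its benefit in snails needs checking. It should recover almost every shared tag from a comparable cstacks run, and may add little if that run performs well. Tag counts should level off as progressively larger read subsamples are used. A fall in SNPs when the presence requirement is relaxed points to uncollapsed alleles. Test adjacent mismatch and identity settings, choosing stricter ones if surplus heterozygotes or inconsistent genotypes within tags indicate merged paralogs. Finally, screen for repeats, since the low-copy enrichment that methylation-sensitive enzymes provide in plants cannot be assumed here.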